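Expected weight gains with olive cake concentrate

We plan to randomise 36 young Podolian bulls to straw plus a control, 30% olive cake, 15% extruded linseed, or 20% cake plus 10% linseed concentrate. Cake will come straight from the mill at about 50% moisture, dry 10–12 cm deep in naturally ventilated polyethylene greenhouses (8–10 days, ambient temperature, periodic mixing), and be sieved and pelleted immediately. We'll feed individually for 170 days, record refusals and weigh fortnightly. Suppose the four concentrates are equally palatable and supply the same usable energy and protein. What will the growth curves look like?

Let's start with the drying. Shallow-bed drying works for materials that let water escape before they spoil, and olive cake is wet, oily and prone to clumping. At this depth we need to remove roughly 3 kg of water per square metre daily. That's feasible in a sunny, ventilated greenhouse with mixing, though harder in damp harvest weather, so we'd check that moisture is down to about 12% before pelleting.

Could mould or rancidity during those days hold the bulls back? Some microbial growth and fat breakdown are likely, but their main effects would be on intake and feeding value, which we've taken as equal. We'd need a separate toxic effect, such as substantial mycotoxin contamination. Olive cake is fairly acidic, contains phenolics and has little starch, making it a relatively poor substrate for that. It is also at most 30% of the concentrate, and the rumen degrades several mycotoxins. A growth penalty is unlikely with cake that dries properly.

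We should also ask whether ordinary ration calculations hold for these ingredients. They rely on digestible fibre and moderate fat, whereas cake is heavily lignified and linseed oil can depress fibre digestion. That could matter if we had matched only gross energy and crude protein. But we're supposing equal usable energy and protein, so those losses are already counted. With straw diluting the concentrate, fat should be around or below the usual limit of roughly 6–7% of dietary dry matter.

So we'd draw four essentially overlapping curves, with a brief adaptation period, a nearly linear rise and perhaps slight flattening as the bulls fatten. As a rough estimate, we'd expect 1.0–1.2 kg daily, or 170–200 kg overall, depending on starting weight and allowance. With nine bulls per group, the means will wander a little, but we expect no consistent ranking by diet.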